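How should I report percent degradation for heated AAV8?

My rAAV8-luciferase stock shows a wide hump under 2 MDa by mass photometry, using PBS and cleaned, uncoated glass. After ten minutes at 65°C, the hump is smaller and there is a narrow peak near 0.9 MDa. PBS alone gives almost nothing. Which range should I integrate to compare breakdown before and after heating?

Don't integrate yet. The hump may be background from intact capsids binding and unbinding, which PBS alone cannot reproduce. Heating makes VP1/VP2-containing capsids stick, shrinking that background even as damage grows. Plot negative masses too, and calculate unbinding/(binding + unbinding) in mirrored capsid windows. If the low-mass spreads on both sides fall with that ratio, suspect the artifact. This explanation is inferred, so check for slower species by sedimentation velocity before reporting fragments. Your narrow peak could be real released DNA, so see whether nuclease removes it.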